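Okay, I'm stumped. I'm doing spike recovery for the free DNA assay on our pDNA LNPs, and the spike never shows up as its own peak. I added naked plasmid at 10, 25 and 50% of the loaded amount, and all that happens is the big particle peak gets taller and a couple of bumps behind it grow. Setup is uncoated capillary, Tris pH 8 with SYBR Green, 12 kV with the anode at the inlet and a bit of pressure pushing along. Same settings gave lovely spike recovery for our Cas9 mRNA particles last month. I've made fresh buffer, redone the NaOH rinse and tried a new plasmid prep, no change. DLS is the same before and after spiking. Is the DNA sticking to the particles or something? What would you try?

My bet is that free plasmid is comigrating with the particles. Dye appears to enter intact DNA LNPs, and under normal polarity with pressure they can arrive together with plasmid, even though free mRNA resolves. The trailing bumps are probably other plasmid forms overlapping later particle signals. Sticking is less likely at pH 8, where ionisable lipids are mostly neutral, and unchanged DLS mildly argues against it.

1. Inject naked plasmid alone under identical conditions. The same peak and bumps would explain your result without any binding.

2. Suppress electroosmotic flow and reverse the polarity. Replace the NaOH rinse with one minute of dynamic neutral coating, refill with your buffer and start at −10 kV (cathode at the inlet) with 0.6 psi forward pressure. Free DNA should arrive well ahead of the particles. Repeat the spikes and check that the early peak grows proportionally. Your formulation may need a different voltage-to-pressure ratio or a shorter injection. Failing that, try dilute hydroxyethylcellulose.

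3. If you still see one main peak, treat the LNPs with DNase I, stop with EDTA and rerun, alongside digested naked plasmid. If it collapses, it was mostly accessible DNA, with the weakly stained particles contributing little.

4. If plasmid alone runs elsewhere and shifts only when mixed with particles, it is binding, especially plausible with a permanently cationic lipid. Try more salt or a little heparin, checking that neither releases cargo.

A big free peak need not mean poor encapsulation, because encapsulated DNA stains poorly. Measure free and total against matrix-matched standards, lysing for ten minutes in 10–50% propanol at a level where release plateaus, and cross-check with PicoGreen.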